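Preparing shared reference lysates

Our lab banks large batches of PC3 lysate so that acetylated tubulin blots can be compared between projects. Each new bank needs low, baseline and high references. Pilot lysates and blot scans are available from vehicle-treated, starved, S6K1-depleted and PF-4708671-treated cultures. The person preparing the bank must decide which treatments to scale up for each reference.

Most people would first pick the inhibitor as a convenient substitute for starvation, since both suppress phospho-S6. It is more likely to supply the low reference.

1. Compare S6K1 level, activity, phosphorylation and location before assigning treatments. Starvation decreases Thr389 phosphorylation, whereas PF-4708671 increases it and may thereby remove the dephosphorylated, cytoplasmic form thought to maintain acetylation.
2. Provisionally assign starvation to high, vehicle to baseline, and depletion or drug to low. Drug-treated cells are unsuitable as a baseline because retaining S6K1 does not guarantee its non-catalytic functions.
3. Titrate the drug for three hours and vary exposure at 10 µM against matched vehicle. The decline should deepen with both, but evidence is thin and its size must be found locally.
4. Blot phospho-S6, phospho-Thr389 and their totals. Accept drug batches on reduced phospho-S6, because a stronger Thr389 band is expected.
5. Divide each acetylated-to-total tubulin ratio by the vehicle ratio, and scale up only reproducibly separated conditions. A mislabeled reference would distort every later comparison.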